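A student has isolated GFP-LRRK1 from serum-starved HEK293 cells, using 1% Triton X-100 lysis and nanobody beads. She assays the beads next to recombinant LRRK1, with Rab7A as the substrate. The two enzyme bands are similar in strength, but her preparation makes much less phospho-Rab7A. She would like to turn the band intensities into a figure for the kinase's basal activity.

Start with how product forms. While little substrate has been consumed, the phosphorylated fraction after a fixed time is proportional to E × a × f. Here E is the amount of enzyme captured, a is its activity per molecule before lysis, and f is the share of that activity surviving isolation.

The LRRK1 band measures E. Dividing by it gives:

Specific activity = (phospho-Rab7A / total Rab7A) / LRRK1 signal ∝ a × f.

This corrects for recovery but leaves f behind. Triton lowers f while leaving E about normal, so the student cannot distinguish a quiet kinase from one impaired by extraction. Using 0.3% CHAPS or 1% digitonin raises f. The procedure follows from this.

1. Lyse matched dishes on ice in Triton or in CHAPS, the cheaper mild option, using otherwise identical HEPES buffers with protease and phosphatase inhibitors. Matching holds a constant.
2. Clarify at 11,000–21,000 × g for 10 minutes at 4 °C. Mix 1 mg of lysate with 10 µL of beads for two hours in the cold.
3. Protect f with Triton-free washes, two in HEPES buffer with 500 mM NaCl, one with 150 mM NaCl and one in kinase buffer.
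4. React with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate at 30 °C for 30 minutes. Include recombinant enzyme as the benchmark and kinase-inactive LRRK1 for background.
5. Blot and calculate specific activity. Since a cancels, the Triton value divided by the CHAPS value estimates their relative f. Measure this yourself, because existing evidence is slight and the mechanism is untested.
6. If the loss is confirmed, report basal activity from the CHAPS samples.

For cellular phospho-Rab7A, phosphorylation precedes lysis, so f drops out and extraction efficiency matters instead. The mild detergents recover approximately half as much Rab7A, so Triton remains appropriate there, and raw signals are comparable only within one detergent.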